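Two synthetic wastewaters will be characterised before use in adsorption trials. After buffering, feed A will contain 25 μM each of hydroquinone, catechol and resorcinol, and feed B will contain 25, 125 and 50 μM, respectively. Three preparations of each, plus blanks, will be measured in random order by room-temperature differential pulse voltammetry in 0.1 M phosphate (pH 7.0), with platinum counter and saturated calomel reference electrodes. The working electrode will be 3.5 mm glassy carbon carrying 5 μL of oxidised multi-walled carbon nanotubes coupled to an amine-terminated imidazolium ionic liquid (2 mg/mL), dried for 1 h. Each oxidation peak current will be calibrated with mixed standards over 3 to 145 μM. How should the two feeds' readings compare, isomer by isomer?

If the comparison came out wrong despite clean blanks and linear calibrations, the first suspect would be the mixed standards. When all three isomers rise together, cross-talk is absorbed into the slopes and appears only in an unequal mixture such as feed B. Hydroquinone is most exposed because it oxidises only about 100 mV before catechol, whereas resorcinol lies roughly 400 mV beyond catechol. For peaks roughly 60 mV wide at half height, however, catechol contributes only around 1% of its height at the hydroquinone maximum. The extra 100 μM would then mimic roughly 1 μM of hydroquinone. A large false increase would need much broader peaks, which are unlikely given the fast electron transfer on this nanotube film.

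Competition for the surface, including blocking by resorcinol's oxidation products, could instead depress B's readings. Yet B contains 200 μM in total, against 435 μM in an equimolar top standard, so crowding severe enough to matter should already bend the calibration. Cumulative fouling would show as a decline with run order, and randomisation makes it unlikely to imitate or erase twofold and fivefold differences.

Air oxidation of hydroquinone and catechol after buffering would also escape the blanks. At pH 7, this matters for solutions left standing for many hours or days, but losses should be small when feeds and standards are freshly prepared.

The readings should therefore follow the compositions. Hydroquinone should read about 25 μM in both feeds, catechol about five times higher in B (125 against 25 μM), and resorcinol about twice as high in B (50 against 25 μM). These ratios apply to the calibrated concentrations, since nonzero intercepts can make the raw current ratios somewhat different.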